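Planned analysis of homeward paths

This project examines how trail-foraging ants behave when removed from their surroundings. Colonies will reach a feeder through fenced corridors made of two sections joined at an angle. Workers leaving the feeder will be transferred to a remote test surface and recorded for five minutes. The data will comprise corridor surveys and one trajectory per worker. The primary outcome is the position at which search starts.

Because the corridors change direction, an abrupt turn after release could represent entry into the second homeward section. Ants can make this change away from both trail chemicals and known views. We will therefore assign search onset from subsequent headings, since using the first turn automatically could misclassify a full section of directed travel.

Trajectories will be segmented at direction changes above 60° lasting 20 cm or more. Headings will be taken from each segment's beginning. Within each colony, first, second and later segments will undergo separate Rayleigh tests, with Z equal to the number of workers multiplied by the squared mean resultant length.

A directed second segment will support retracing if its 95% confidence interval overlaps the inner section's inbound bearing, allowing ±arctan(half-width/length). We will also compare headings with the fictive nest's direction from each worker's turning point. Reaching the fictive junction will not be required, as switches can occur at about half that distance.

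Onset will be placed provisionally at the first segment lacking a common direction. Support for this behaviour is limited to a few colonies, so each of ours will be reported separately.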